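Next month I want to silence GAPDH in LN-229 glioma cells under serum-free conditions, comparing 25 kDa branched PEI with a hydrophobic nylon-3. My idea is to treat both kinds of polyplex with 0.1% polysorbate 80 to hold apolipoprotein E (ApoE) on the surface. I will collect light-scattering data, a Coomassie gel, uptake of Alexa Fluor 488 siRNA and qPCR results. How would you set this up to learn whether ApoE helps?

Take the polysorbate out. That treatment abolishes uptake of both polyplex types in serum-free glioma culture, so it would hide any benefit of ApoE. Your gel would actually look better with it, and light scattering would show little wrong with the PEI particles.

Form the complexes in 10 mM HEPES, pH 7.2, at a protonatable amine to phosphate ratio of 7 for PEI or 5 for nylon-3. After 30 minutes, add ApoE to 12.5 µg/mL and allow one hour at room temperature. Use 50 pmol of siRNA in each well of a 24-well plate, and leave it on for 24 serum-free hours.

Run uncoated complexes and siRNA alone beside them. Quench with trypan blue before cytometry so that adherent nylon-3 particles don't count, and reference your qPCR to scrambled siRNA.

ApoE should boost uptake substantially with nylon-3 and only slightly with PEI. Expect no clear silencing from PEI and about a one-third reduction from plain nylon-3. The further reduction with ApoE is less secure, so keep the protein only if your GAPDH results beat the uncoated control.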